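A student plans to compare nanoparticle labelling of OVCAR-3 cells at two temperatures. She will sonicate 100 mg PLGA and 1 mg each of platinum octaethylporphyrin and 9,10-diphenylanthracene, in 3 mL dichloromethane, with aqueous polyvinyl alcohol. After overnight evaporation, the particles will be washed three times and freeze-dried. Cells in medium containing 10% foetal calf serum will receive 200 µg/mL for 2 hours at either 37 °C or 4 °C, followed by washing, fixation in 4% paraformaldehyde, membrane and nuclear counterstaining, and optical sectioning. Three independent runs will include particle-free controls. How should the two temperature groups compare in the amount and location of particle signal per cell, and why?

I first wonder whether the particles could injure the cells and let label in passively. The dose contains at most about 2 µg/mL of each dye, largely trapped in well-tolerated PLGA. Evaporation, washing and drying remove nearly all the dichloromethane and free polyvinyl alcohol. The porphyrin can generate singlet oxygen, but intense illumination comes after fixation, so appreciable damage in two hours seems unlikely.

Could serum extract dye and stain cells independently of the particles? Some surface dye might transfer, but such hydrophobic molecules leave solid PLGA slowly, and aqueous paraformaldehyde won't dissolve it.

I also notice that a blue nuclear stain would overlap diphenylanthracene under ultraviolet excitation. Exciting the porphyrin in the green and reading its red emission, with a spectrally separate membrane stain, avoids that.

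I therefore expect substantially more signal per cell at 37 °C, in cytoplasmic and often perinuclear puncta outside the nucleus, consistent with endosomes and lysosomes. At 4 °C, energy-dependent endocytosis nearly stops while adsorption continues, so I expect weak signal mostly at the cell surface. Particle-free controls should show only background.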